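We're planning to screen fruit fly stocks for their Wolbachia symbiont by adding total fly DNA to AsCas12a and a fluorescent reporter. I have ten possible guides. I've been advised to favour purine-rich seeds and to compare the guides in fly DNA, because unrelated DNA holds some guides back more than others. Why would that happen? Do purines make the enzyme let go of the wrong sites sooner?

Random synthetic DNA slows some AsCas12a guides severalfold more than others, and those with purine-rich seeds generally suffer least. The fastest guide in buffer can therefore lose in background. Decoy DNA inhibits when it carries both a protospacer adjacent motif (PAM) and a seed match, while neither alone does much.

Why guides differ is unsettled. Seed composition may change how long the enzyme lingers at partial matches, as you suggest, or how quickly it engages the target. Alternatively, background may interfere with guide loading, in which case preassembly could shrink the advantage of a good seed. Ranking under your own conditions works whichever is right.

For fly genomic DNA, treat the seed rule as an untested starting preference. Shortlist guides whose first eight spacer bases are purine-rich and low in GC. Spike equal target into DNA from Wolbachia-free flies at your working concentration, and assemble the reactions as you will for screening. Run triplicates, subtract no-target controls, and screen your stocks with the guide that reaches half its maximum fluorescence first.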